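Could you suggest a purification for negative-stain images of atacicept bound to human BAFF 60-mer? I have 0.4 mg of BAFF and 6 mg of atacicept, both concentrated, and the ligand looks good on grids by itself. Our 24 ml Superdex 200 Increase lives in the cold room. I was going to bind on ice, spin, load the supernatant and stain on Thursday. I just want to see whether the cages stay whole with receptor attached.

Move the column, buffer and fraction collector to room temperature beforehand. Cold precipitates this complex so thoroughly that your supernatant could hold only free receptor. The deposit resembles irreversible aggregate, but warming restores coated cages.

1. Combine your BAFF with about 4.2 mg of atacicept in roughly 135 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. This gives about 2.5 receptor dimers per BAFF subunit.
2. Verify that a chilled drop clears on the bench. Only if it stays cloudy should you try dilution, more receptor or a monovalent binder.
3. Give the mixture an hour on ice and a short spin at 4°C. Keep the pellet, and test the liquid for BAFF before throwing it away.
4. Take up the pellet in the same buffer, then clarify and chromatograph at 0.6 ml/min, all at room temperature.
5. Leave the early fractions on the bench, confirm both proteins by SDS-PAGE, and stain at about 20 µg/ml with 2% uranyl formate.

This preparation has had little replication, so compare it with your ligand grids. Coating should widen the cages from around 220 Å to 340 Å.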